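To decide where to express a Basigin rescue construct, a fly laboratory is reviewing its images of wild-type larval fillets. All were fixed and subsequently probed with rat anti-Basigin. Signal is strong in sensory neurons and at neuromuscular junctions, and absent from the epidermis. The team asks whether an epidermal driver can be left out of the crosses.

Staining arises where protein is both present and recognizable. Fixing first can abolish Basigin recognition in epidermis while preserving it in neurons. Hence bright synapses cannot establish epidermal absence, and binding should precede fixation.

Expose live fillets to primary (initially 1:100, without detergent) for 15 minutes at room temperature, rinse, then fix. Use Tween-20 afterward, as this antibody reportedly requires, avoiding Triton X-100. Expect epidermal cell outlines, and verify them with a GFP trap because the evidence is qualitative. Meanwhile, keep the epidermal driver in the crosses.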